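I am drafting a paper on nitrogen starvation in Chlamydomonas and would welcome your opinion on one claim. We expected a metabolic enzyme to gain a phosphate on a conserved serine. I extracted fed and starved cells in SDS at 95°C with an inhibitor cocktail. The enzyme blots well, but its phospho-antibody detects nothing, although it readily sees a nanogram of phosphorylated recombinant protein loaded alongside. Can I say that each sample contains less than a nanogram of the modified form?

That limit could be far too low, because your standard skipped extraction. Hot SDS treatment of cells sometimes abolishes phospho-detection without affecting the total band, and inhibitors do not guarantee protection. Support for this is limited and comes from yeast, so test it in your alga.

Snap-freeze two pellets from one starved culture. Process the first your usual way. Disrupt the second with glass beads in fresh 8 M urea containing your inhibitors, using three one-minute pulses with cooling pauses. Mix that lysate with SDS sample buffer, reserve half unheated, and hold the remainder at 95°C for five minutes. Blot about 50 µg of each on one membrane, and divide phospho-signal by total signal.

If beads reveal a band, withdraw the limit and check specificity with phosphatase treatment and excess unphosphorylated protein. Avoid heating if it removes the band, although hot urea can itself modify proteins. If all lanes stay empty, add your standard to cells before lysis and measure its recovery before quoting any limit or attempting enrichment.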